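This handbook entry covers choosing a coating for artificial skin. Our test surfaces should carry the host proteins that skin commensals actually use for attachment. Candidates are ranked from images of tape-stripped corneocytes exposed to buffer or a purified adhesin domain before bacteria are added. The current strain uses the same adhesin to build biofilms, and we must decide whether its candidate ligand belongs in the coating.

1. Keep the candidate even if the adhesin's own domain leaves counts unchanged. Bound domain may recruit bacteria through their matching adhesin, concealing inhibition even without added zinc.
2. Rescore the images for the fraction of bacteria in clumps, because totals miss this warning.
3. Repeat with another adhesin that binds the candidate, plus an equimolar nonbinding control. Specific inhibition supports inclusion, although a blocker with several ligands cannot single one out.
4. Test whether immobilised domain captures only adhesin-bearing bacteria before recording bridging as the cause, since evidence for that mechanism is limited.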